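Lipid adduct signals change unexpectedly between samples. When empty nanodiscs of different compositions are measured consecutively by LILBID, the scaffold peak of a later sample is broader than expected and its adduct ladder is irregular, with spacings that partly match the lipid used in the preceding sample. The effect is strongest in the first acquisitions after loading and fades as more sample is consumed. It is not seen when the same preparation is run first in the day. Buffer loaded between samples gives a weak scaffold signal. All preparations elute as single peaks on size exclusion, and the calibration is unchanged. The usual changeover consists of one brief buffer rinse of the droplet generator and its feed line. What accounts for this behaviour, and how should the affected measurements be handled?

This is almost certainly carryover in the droplet generator and feed line. Discs from the preceding sample remain in dead volumes or on the walls and are gradually washed out by the next one, superimposing two adduct ladders on the same scaffold peak. The scaffold signal in the buffer blank is direct evidence, and the fading with time and the clean first run of the day both agree. Lipid exchange between discs could contribute within the line, but nothing suggests a fault in the preparations themselves.

The affected acquisitions should be excluded from any analysis of adduct number, peak width or lipid preference, and repeated from fresh aliquots. Subtracting a blank is unreliable because the contamination changes during the run. If acquisitions were saved separately, later ones can be used provisionally where the spectrum has stopped changing and matches a run of that preparation made first in the day. Apply the same cutoff rule to every sample. Data already averaged over the whole run are suitable only for qualitative use, and samples that followed a lipid of similar mass deserve particular suspicion because the overlap will be hard to see.

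For the changeover, flush with water, then 50% isopropanol if the generator and tubing are compatible, then water again and finally degassed buffer, using about ten line volumes of each. Starting with water avoids precipitating protein in the nozzle. Then acquire a blank with the same laser energy and averaging as the samples, and proceed only when no scaffold is detectable. Discard the first portion of each new sample, since discs can dislodge material that buffer leaves behind.

To validate the procedure, run one composition, then another with a clearly different lipid mass, then the first again. The first and last spectra should agree. If a signal persists, use the manufacturer's recommended detergent wash and rinse extensively, or replace the feed line. Varying the order between replicates will keep any remaining carryover from resembling a composition effect.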